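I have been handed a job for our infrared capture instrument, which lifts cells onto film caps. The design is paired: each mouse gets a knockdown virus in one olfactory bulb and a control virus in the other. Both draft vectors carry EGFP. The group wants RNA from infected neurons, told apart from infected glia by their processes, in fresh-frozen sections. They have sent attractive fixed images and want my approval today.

A quick approval would wrongly assume that those fixed images predict what I will see at capture. Unfixed, thawed cells lose soluble EGFP during air-drying, whichever laser follows. I would have nothing to select by.

Do I really need shape? If every green soma qualified, I would pilot their EGFP first, embedding fresh and holding sections frozen until rapid dehydration. That can retain EGFP or tdTomato somata. But I must exclude glia by their processes, and that handling is untested for dendrites.

So I will request eNpHR3.0-YFP or ChR2-YFP, fused without 2A or IRES, because multipass anchoring preserves outlines through processing. Both sides need the same opsin, as it might influence transcription, and labeling should be near 10%.

I will section at 10–12 µm, dry for five minutes, run 75%, 95% and 100% ethanol for half a minute each, then xylene for a minute. I will pick promptly at 40× and lyse within the hour.

Olfactory bulb is untested, so my approval waits until I can distinguish cells in an unfixed pilot on our instrument.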